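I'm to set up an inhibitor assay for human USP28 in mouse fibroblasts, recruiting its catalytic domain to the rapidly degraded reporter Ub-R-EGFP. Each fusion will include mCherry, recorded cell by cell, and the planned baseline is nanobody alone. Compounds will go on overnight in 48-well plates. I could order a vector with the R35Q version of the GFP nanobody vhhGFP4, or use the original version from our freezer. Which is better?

Uneven expression is the obvious worry, but mCherry lets me compare cells containing equal amounts of fusion.

What bothers me more is that my baseline takes away the entire enzyme, when I care about only one thing it does. A molecule can generate signal just by lodging somewhere, and leaving it out never exposes that. Mast cells in marrow cultures take up antibody stain nonspecifically, probably through their granules, and a tube without those antibodies makes the staining look real.

My counterpart would be USP28 protecting the reporter merely by staying attached. I'd count that as catalysis, see it persist under treatment, and throw away good inhibitors.

In 293T cells, the original nanobody does this with USP7: dead enzyme gives almost full rescue, above nanobody alone, possibly by shielding. R35Q relaxes the binding enough to make catalysis matter while still recruiting usefully. I can only suspect the same for USP28 in fibroblasts, so I'll order R35Q and test it with active, dead and no enzyme. The active fusion should be much the brightest, and a validated inhibitor should dim it. If the dead fusion stays bright, I'll try E103Q in place of R35Q. Once they separate, I'll make stable pools and run 16–24 hour dilution series.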